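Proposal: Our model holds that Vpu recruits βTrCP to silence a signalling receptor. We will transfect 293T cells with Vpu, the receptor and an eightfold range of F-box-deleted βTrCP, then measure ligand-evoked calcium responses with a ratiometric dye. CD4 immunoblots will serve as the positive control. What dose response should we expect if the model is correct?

Review: Uneven dye loading is the familiar concern, and ratiometric detection largely removes it. The prediction, however, treats obstructing an enzyme as equivalent to removing it. Obstruction can succeed for one substrate or readout and fail for another, so a correct model need not produce any response. CD4 could accumulate while calcium signals stay suppressed, and the authors would abandon a sound hypothesis.

Either a rising or a flat curve is compatible with the model. For reasons not yet understood, this construct can miss a βTrCP-dependent target at every dose while its control works.

For a testable prediction, delete both paralogs, verify all alleles, and return each singly. Vpu's fold inhibition should shrink toward one and then recover, most plausibly with βTrCP2, its main partner against CD4 and tetherin. Include the ligase-binding serine mutant in every line, and predict that it will match wild type in the knockout only if its other defects, such as lost AP-1/AP-2 binding, are irrelevant to this receptor.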